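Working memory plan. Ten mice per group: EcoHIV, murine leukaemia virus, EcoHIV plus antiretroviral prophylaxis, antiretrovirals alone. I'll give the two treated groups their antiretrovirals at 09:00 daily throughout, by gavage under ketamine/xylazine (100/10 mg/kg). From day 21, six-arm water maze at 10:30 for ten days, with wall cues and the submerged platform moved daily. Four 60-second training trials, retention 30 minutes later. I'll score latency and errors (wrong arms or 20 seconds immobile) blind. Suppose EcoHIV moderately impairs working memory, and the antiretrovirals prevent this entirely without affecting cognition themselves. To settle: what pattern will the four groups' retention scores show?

Expect the murine leukaemia virus group to score best, EcoHIV alone to be moderately worse, and both antiretroviral groups to perform poorly and about equally, possibly worse than EcoHIV alone. The true protection will probably be hidden.

The cause is the anaesthetic, which only the treated groups receive. Ketamine/xylazine at 100/10 mg/kg gives roughly half an hour of surgical anaesthesia, but sedation, poor coordination and hypothermia can last for hours. Training starts just 90 minutes after dosing, with retention little more than half an hour later. These mice will swim slowly and encode the day's platform position poorly, and floating will itself count as an error. Some could drown. Three weeks of dosing may bring partial tolerance, but I can't count on normal performance, and blind scoring won't remove the difference.

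The antiretrovirals would therefore look both ineffective and harmful to cognition. I'll switch to awake gavage after each day's testing, with matching vehicle gavage for the other two groups. Then only untreated EcoHIV mice should show longer latencies and more errors.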